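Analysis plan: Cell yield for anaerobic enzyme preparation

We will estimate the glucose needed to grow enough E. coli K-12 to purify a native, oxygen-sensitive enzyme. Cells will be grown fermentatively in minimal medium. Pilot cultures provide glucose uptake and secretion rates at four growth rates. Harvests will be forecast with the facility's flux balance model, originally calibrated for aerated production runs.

Fitted ATP maintenance depends on culture conditions: it approaches 70 mmol/gDW/h in fast-growing aerobic E. coli, yet stays around 20 across anaerobic growth rates. We will therefore replace the aerobic parameters, which would understate harvests from fast cultures.

With oxygen excluded and growth and succinate fixed as measured, we will solve for the total maintenance that makes minimum glucose uptake match each pilot. Regressing these totals on growth rate will give new growth-associated (slope, possibly zero) and non-growth-associated (intercept) costs.

Because results elsewhere vary, withheld acetate, ethanol and formate rates will test the fit.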